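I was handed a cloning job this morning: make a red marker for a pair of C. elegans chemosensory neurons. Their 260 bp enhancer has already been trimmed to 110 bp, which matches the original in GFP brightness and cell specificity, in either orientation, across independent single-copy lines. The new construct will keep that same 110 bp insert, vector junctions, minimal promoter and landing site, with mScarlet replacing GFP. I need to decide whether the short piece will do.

What am I relying on here? Trimming becomes misleading when someone takes a working core as proof that the flanks of the full enhancer can be rewritten. Replacing them creates a different context from removing them, and the core can then fall silent. I would be especially wary if the trimmed version had become dim or spread to other cells.

But I am reusing the core in exactly the surroundings where it was tested. No replacement flanks are going in, and its junctions and distance from the promoter stay fixed. It also matches the parent in strength and specificity. All I need is sufficiency in this cassette, and that has been measured. I'll use the short piece.

First, I'll take the existing core plasmid and exchange the fluorescent protein coding sequence, leaving the untranslated regions as they are.

Second, I'll sequence the finished plasmid to confirm that the enhancer, promoter and new reading frame are correct.

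Third, I'll insert it at the usual landing site, recover several independent lines with the transformation marker, and verify the insertions by PCR.

Fourth, I'll cross the red lines to the existing full-length GFP reporter and image animals at the stage when we plan to use the marker. I'll check that red and green label the same pair, count how consistently both cells appear, and look over the rest of the animal. Those are the ordinary checks for any new marker, and they will also tell me whether the red signal is bright enough for our microscope.

Finally, I'll freeze a good line and record the exact enhancer boundaries. The strain description will say that the 110 bp fragment is sufficient to label these neurons with this promoter at this site. A series of flank substitutions would not change any decision in this job, so I can order the cloning primers today.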